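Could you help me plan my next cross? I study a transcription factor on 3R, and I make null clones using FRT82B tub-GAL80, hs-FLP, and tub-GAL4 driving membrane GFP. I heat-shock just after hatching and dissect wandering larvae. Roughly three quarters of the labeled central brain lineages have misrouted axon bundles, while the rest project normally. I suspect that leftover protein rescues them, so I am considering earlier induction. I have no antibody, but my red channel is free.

First, put a genotype marker in that red channel. Use a ubiquitous, GAL4-independent RFP distal to FRT82B on the GAL80 arm, which true mutant clones will lose. Central brain neuroblasts sometimes shut down tub-GAL80 and transmit the silent state without any recombination. Those lineages will be both green and red, and they are heterozygous, so earlier induction would not cure the problem. A UAS-driven RFP would light up in both kinds.

Next, leave some siblings unshocked and count their neuroblast clones per lobe, including zeros. Keep the insertion, age, food, rearing temperature, and genetic background matched, and use one GAL4 copy. If possible, add heat-shocked larvae lacking FLP, because leaky FLP makes real recombinants.

Then call each clone's RFP status blind to its projection, score the RFP-negative clones, and report the number excluded.

Finally, divide background clones per lobe by induced clones per lobe. If this is near one quarter, your present data are compatible with full penetrance. Leftover protein becomes worth pursuing if clones that have lost RFP still project normally.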